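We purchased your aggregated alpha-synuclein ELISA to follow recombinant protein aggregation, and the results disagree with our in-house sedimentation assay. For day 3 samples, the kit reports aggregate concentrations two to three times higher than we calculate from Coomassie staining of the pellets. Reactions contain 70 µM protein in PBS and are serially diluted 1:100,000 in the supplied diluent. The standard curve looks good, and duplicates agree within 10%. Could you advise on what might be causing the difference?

The likeliest cause is that the ELISA detects soluble oligomers and short fibrils that your spin leaves behind. To check, assay the whole reaction, supernatant and resuspended pellet together. Substantial supernatant signal would support this, and 100,000 × g for 30 to 60 minutes should recover more short fibrils. Even dense oligomers can resist that spin, so if you need to quantify them, separate them from monomer by running the supernatant on a 10 to 50% sucrose gradient.

Calibration may also contribute, because signal per unit mass depends on aggregate size and structure. If the pellet itself reads higher by ELISA than by Coomassie, use your own quantified fibrils as the standard, or report standard equivalents.

Please also check that pellet and supernatant add up to the input on your gel, since incompletely dissolved fibrils read low. Include fresh monomer in the ELISA to test cross-reactivity, and two independent dilution series, since duplicate wells can share a dilution error.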